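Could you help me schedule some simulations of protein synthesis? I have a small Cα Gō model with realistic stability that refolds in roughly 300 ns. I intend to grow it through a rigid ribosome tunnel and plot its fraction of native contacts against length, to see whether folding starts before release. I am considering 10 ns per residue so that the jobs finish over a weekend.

Budget for 100 ns per residue. Rushing a chain through synthesis inflates its native contacts, so your weekend jobs could suggest early folding where there is none. The 100 ns figure is established for Brownian dynamics of CI2 in a purely repulsive ribosome, and your threshold may differ. Run about 50 trajectories at that interval and about five at 1,000 ns, then compare the mean contact fraction at every length. If they differ beyond sampling uncertainty, slow down and repeat. Report the profile that agrees with its tenfold slower counterpart.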